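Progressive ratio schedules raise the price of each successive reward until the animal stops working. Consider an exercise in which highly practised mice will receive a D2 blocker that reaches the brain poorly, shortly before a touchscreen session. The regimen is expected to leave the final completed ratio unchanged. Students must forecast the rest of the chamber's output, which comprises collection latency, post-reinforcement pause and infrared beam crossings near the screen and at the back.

Most people begin by extending the forecast of no change to every measure, reasoning that a drug too weak to reduce work must be too weak to reduce walking. Yet spontaneous locomotion can be the more sensitive behaviour. One plausible, unproven explanation is that long practice makes cued actions resistant to dopamine blockade.

A better forecast sorts the measures into two groups. Breakpoint, collection latency and post-reinforcement pause reflect the trained sequence and may all remain steady. Beam crossings include spontaneous movement and should be predicted to fall, with a quarter or so serving as a loose guide.

To test the forecast, express crossings per minute for each beam, since quitting time determines session length, and compare them with matched vehicle sessions. Lower rates alongside normal performance indicate an active drug, although they do not show where in the body it acted.

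The supporting evidence is sparse, and the order can change with dose and delay. Measure both groups anew when training is brief, responses are more strenuous or the drug class differs.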